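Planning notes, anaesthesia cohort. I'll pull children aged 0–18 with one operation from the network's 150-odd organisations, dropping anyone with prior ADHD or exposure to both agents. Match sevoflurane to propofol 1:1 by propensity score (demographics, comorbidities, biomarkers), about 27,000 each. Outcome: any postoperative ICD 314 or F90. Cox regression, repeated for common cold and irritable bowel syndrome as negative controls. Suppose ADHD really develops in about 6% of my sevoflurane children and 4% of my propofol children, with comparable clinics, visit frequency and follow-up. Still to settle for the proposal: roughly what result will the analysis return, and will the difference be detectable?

At face value, I expect about 1,620 cases after sevoflurane and 1,080 after propofol. That is a risk difference of 2 percentage points and a hazard ratio of about 1.5. The standard error of the log hazard ratio is roughly 0.04, giving a 95% interval of about 1.40 to 1.64 and an effect some ten standard errors from the null.

Could accepting a single code undo this, given that some will be provisional or wrong? To manufacture a gap, false codes would have to accumulate more in one arm, and comparable clinics, visit frequency and follow-up leave no evident route for that. Errors shared by both arms pull the ratio towards 1. If 0.5% of unaffected children were miscoded, I would see about 6.5% versus 4.5%, a ratio of 1.44. Even at 1%, making roughly one recorded case in six false, I would see 6.9% versus 5.0%, a ratio of 1.4 and still more than nine standard errors from the null. Missing a similar share of true cases in each arm would cost a little precision and barely move the ratio.

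The straightforward reading holds, and the outcome definition stays. For the proposal, I expect a hazard ratio of about 1.5, perhaps slightly lower, with P far below 0.001 and negative controls near 1. Power to detect the difference is effectively 100%.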